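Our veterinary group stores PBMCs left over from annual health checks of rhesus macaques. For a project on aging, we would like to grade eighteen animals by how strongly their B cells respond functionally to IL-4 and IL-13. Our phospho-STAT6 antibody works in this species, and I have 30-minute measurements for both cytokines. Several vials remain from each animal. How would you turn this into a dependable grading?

I would base the grades on a later output and use phosphorylation only to help interpret them. In humans, a variably expressed, truncated IL-13Rα1 gives a pSTAT6 signal while holding back downstream responses, which can make weak responders look strong. The human evidence is modest, and I cannot say that macaques behave alike, so test for the mismatch directly.

First confirm that your isolation reagents and B-cell and CD23 antibodies recognize rhesus cells. With a few animals, check that each cytokine induces CD23, trying doses around 20 ng/mL at 24 and 48 hours. Choose conditions that leave some cells negative.

Then culture every animal's negatively selected B cells with IL-4, IL-13 or medium alone, and harvest them together. For each cytokine, the grade is the CD23-positive percentage of live B cells minus that in the medium well. Fresh cells make a poor reference because CD23 can fall during culture.

Graph these grades against pSTAT6 and rerun the extremes. Agreement may be better for IL-4, which can bypass IL-13Rα1 through the common gamma chain receptor.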